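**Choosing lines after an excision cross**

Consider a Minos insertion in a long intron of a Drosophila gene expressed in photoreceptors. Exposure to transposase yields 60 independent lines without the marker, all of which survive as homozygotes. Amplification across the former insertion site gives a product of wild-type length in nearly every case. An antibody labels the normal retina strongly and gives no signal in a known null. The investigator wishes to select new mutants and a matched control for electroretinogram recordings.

Stain every line, beside positive and null controls, before discarding any or choosing a control. A line can lack detectable protein despite complete excision and intact exons, and PCR sizing misses small or distant lesions. The frequency is unknown, as the evidence is one allele. Retain lines with reproducibly reduced staining, whatever their product size, and confirm that they fail to complement a deficiency or known null. Then sequence the whole locus, including introns, against the parental chromosome. Accept a precise excision as the control only if its protein and phenotype are normal.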